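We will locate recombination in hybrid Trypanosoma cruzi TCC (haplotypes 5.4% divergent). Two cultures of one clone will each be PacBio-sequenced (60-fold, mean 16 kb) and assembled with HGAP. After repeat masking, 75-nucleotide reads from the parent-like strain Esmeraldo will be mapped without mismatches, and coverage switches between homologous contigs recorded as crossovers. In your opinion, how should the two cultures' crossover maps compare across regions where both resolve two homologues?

The main thing that could separate your maps is HGAP joining the two haplotypes into a chimeric contig, which would look just like a crossover. At 5.4% divergence, though, a 16 kb read spans roughly 860 distinguishing sites. Raw reads are noisy, but their errors are mostly random indels, and roughly 30-fold coverage per haplotype should let corrected reads separate well. Misjoins will concentrate in long repeats and near-identical stretches, which tend to collapse and fall outside your comparison. Masking hides a repeat without undoing a misjoin within it, so switches across long masked gaps deserve the most scrutiny.

Handling could also create junctions, since library ligation occasionally fuses unrelated fragments and culture allows mitotic recombination. However, ligation chimeras are single molecules that the other reads outvote, and a new recombinant would have to take over much of a culture to alter its consensus. Neither should matter with modest passaging.

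Exact matching also discards some legitimate Esmeraldo reads. At an assumed 1% difference from its related haplotype, roughly half still map, against about 2% at 5.4% divergence. Conserved patches and residual indels will blur that contrast locally, but should not reverse it over kilobases.

I would expect essentially the same crossovers in both cultures wherever both resolve two homologues, with small differences in breakpoint intervals. Most will be events inherited from the founding clone. Look for reciprocal switches on the two homologues, and check any culture-specific call for long reads spanning the junction before treating it as new recombination.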